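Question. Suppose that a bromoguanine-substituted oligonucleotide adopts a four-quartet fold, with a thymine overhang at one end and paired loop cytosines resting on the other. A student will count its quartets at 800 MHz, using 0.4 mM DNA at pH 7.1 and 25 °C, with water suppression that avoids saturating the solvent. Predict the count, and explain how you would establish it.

Model answer. Saturation transfer from water often weakens iminos, but the chosen suppression avoids it. More relevant is that some of the counted protons are in contact with a protonatable group. Where such a group moves between states at a rate close to the resulting frequency difference, surrounding nuclei lose coherence quickly and give no measurable peak.

Pairing raises the cytosines' pKa, making them such a group, and all four guanines below them are affected together. The student is therefore likely to find twelve protons and wrongly report three quartets.

Stacked C•C pairs can abolish one quartet's imino signals around neutrality, although the protonation mechanism is inferred and not every fold need behave alike. Lowering the temperature may leave the loop mobile. Instead, adjust the already folded sample through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, confirming constant conformer ratios from the aromatic region. In the fullest spectrum, probably an acidic one, divide the conformer's Hoogsteen imino area by four times a one-proton area. Verify each quartet there through its cyclic H1–H8 NOEs.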